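A hasty reader credits all the fluorescence in a DNA band to labeled nucleotides incorporated at nicks. Yet impurities in the dye stock can travel with the DNA, making the damage look greater than it is.

Prion typing, based on the size of a protein fragment surviving digestion, can also mislead. With mild digestion and one particular antibody, type 1 samples can show the size that defines type 2. In neither assay does the right location guarantee the right interpretation.

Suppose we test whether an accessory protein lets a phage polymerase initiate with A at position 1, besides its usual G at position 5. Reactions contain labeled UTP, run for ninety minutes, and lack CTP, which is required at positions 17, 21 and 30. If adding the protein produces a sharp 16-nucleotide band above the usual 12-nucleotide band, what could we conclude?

Location is again the only evidence, and this band too has a second possible occupant. Polymerase starting at 5, escaping the stop at 17 and halting at 21 makes exactly 16 nucleotides. A protein preparation carrying a little CTP could thus pass for an initiation factor. Unlike dye impurities, this RNA cannot be removed on a spin column.

Since omission stops can leak, we could conclude only that upstream initiation accounts for somewhere between none and all of the band. To narrow that range, label its 5′ end, using γ-32P GTP and γ-32P ATP in separate reactions without phosphatase. Include inactive polymerase plus the protein to control for kinase activity. Any GTP-initiated RNA at 16 nucleotides is read-through, and must be subtracted before crediting the new start.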